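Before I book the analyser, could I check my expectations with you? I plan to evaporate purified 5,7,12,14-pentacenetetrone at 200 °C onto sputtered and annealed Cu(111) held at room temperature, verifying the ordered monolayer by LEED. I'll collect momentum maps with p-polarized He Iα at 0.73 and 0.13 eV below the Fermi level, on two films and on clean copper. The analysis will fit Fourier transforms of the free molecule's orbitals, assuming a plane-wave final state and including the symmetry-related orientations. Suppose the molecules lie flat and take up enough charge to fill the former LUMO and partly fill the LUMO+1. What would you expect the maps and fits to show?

Your two energies should sample different orbitals, with the filled former LUMO lying deeper and the partly filled LUMO+1 cut by the Fermi edge. He Iα gives roughly 16 eV of kinetic energy and a momentum horizon near 2 Å⁻¹, enough to reach the main π lobes.

If the assignment went wrong despite good LEED and two agreeing films, I would look first at the background. Clean copper cannot show substrate emission diffracted by the overlayer, and both films would reproduce it. To mislead you, those replicas would need to rival the molecular signal and mimic its shape. They are usually weaker, sharp arcs, whereas orbital lobes are broad, and both your energies lie well above the copper d bands. They should mostly end up in the residuals.

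The other unchecked step is the model itself. Charge transfer and oxygen bonding to copper distort the molecule, and a plane wave only approximates the final state. Changing the assignment would require the nodal pattern to be substantially altered, though. For a flat π system measured with p-polarized light, changes in lobe intensity and width are much more likely. Averaging over orientations reduces the contrast between the orbitals, but their different nodal structure along the long axis should keep them distinguishable.

I would book the time. Expect the 0.73 eV map to fit predominantly the LUMO and the 0.13 eV map predominantly the LUMO+1, with some mixing from level broadening. Each should show broad lobes at roughly 1 to 2 Å⁻¹, repeated by the domains into an approximately sixfold pattern, with little molecular intensity at normal emission and a brightness asymmetry from the polarization factor. Clean copper should instead show sharp sp-band contours, plus the small surface-state ring at 0.13 eV only. The fits should support occupation of both orbitals, although their weights will not directly give electron counts.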